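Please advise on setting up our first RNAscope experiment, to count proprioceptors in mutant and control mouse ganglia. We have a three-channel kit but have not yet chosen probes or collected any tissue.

Use Pvalb and Runx3 to identify proprioceptors, with Tubb3 in the third channel to count all neurons. Score double-positive cells, because Pvalb alone includes some touch neurons and Runx3 is not fully specific either. Assuming you have the Multiplex Fluorescent v2 kit, put Runx3, the weakest target, in C1 with a 570 dye, Pvalb in C2 with far red, and Tubb3 in C3 with green, where autofluorescence is worst. Check that you have the dyes, which are sold separately. If your mutation could alter either marker, use Ntrk3 or Etv1 on adjacent slides as a cross-check.

Start with four to six mice per genotype, using littermates balanced for sex. Take the same dorsal root ganglia from each, since proprioceptor numbers vary considerably by level. L3 to L5 mainly cover the hindlimb, and T6 to T9 cover the trunk. Collect both sets and count them separately, because back, abdominal and limb proprioceptors differ in gene expression, and a loss confined to the trunk could barely change lumbar counts. Perfuse with 4% paraformaldehyde, postfix overnight at 4°C, sink in 30% sucrose and freeze in OCT. Cut 12 to 14 µm serial sections onto Superfrost Plus slides and store at minus 80°C. Fresh frozen tissue is quicker and often gives stronger signal, but cell outlines are poorer. Embedding both genotypes in one block ensures identical treatment.

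Run a pilot on spare control tissue with the three-plex positive control and dapB negative control probes. Follow the fixed frozen protocol, baking for 30 minutes at 60°C to keep sections attached, then starting with five minutes of target retrieval, 30 minutes of Protease III and dyes at 1:1500. Reduce the protease if morphology suffers. If positive controls are weak, adjust pretreatment before using your mutants.

Image at 20x or 40x with fixed settings and count blind in every fifth section, scoring only neurons with a visible nucleus. Set thresholds against dapB, and ignore granules that glow in every channel, which are lipofuscin. Report both the percentage of neurons and counts per ganglion, with the mouse as your replicate, because losing another population can inflate the percentage.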